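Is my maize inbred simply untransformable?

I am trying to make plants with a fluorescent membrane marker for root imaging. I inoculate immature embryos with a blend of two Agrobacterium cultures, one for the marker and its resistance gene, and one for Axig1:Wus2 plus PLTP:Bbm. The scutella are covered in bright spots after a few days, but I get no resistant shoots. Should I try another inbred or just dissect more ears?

Writing off the inbred would blame the plant for what is probably a vector problem, and more ears would probably repeat the failure. The spots show that DNA arrived, but they say nothing about whether those cells were stimulated to form embryos.

With separate cultures, the cells you want have the marker and no Wus2 gene. They need WUS protein from adjacent cells. The weak, auxin-inducible Axig1 promoter is adequate when the producing cell itself regenerates, but it appears to make too little to share. Having PLTP on Bbm does not seem to compensate.

Obtain a vector with PLTP driving Wus2 as well as Bbm. Adjust both cultures to the same density, and start with nine parts marker culture to one part morphogene culture. Select for the marker construct, then use PCR to discard escapes and morphogene carriers.

Experience in maize supports strong Wus2 expression, but it does not prove the cause in your inbred. Split one batch of embryos between the old and new vectors, keep selection identical, and count marker-positive, morphogene-free plants.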